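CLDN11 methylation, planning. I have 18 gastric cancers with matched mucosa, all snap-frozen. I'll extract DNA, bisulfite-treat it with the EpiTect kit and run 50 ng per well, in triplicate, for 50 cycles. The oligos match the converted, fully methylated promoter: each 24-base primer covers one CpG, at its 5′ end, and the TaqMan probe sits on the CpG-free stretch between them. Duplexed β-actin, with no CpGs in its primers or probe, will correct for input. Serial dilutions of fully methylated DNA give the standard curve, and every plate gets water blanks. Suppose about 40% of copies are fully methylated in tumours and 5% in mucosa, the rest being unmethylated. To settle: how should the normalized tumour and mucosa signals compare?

Imagine the run ends with a linear standard curve, clean blanks and steady β-actin, yet mucosa looks as methylated as tumour. None of those controls shows whether the assay rejects converted, unmethylated CLDN11, so that is the step to examine.

After conversion, methylated and unmethylated templates differ only at CpGs. Your probe covers none, so it reports either product. Each primer meets just one mismatch on unmethylated template, at or next to its 5′ tip, leaving 22 or 23 paired bases and a perfect 3′ end. That barely affects annealing or extension. Once incorporated, the primers also write their own sequence into the product, so later cycles have no mismatch at all.

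To recover something near the true eightfold difference, unmethylated copies would have to register at well under 1% of the methylated signal, a delay of roughly seven cycles or more. These mismatches probably cost less than one. Even if unmethylated copies counted half as much, tumour would read 70% and mucosa about 53%, only a 1.3-fold difference. Incomplete conversion could also inflate apparent methylation, but it is a minor concern beside this, because even perfectly converted DNA will amplify.

You should therefore expect nearly equal normalized signals, with both tissues close to the fully methylated standard and a tumour-to-mucosa ratio near 1 rather than 8. The assay essentially counts total converted CLDN11 copies. Before using the samples, redesign each primer to cover two or three CpGs, with one at or very near the 3′ end, and put CpGs under the probe too. Then test converted unmethylated DNA, which should be negative or very late, alongside 5% and 40% methylated mixtures, which should differ by about three cycles.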